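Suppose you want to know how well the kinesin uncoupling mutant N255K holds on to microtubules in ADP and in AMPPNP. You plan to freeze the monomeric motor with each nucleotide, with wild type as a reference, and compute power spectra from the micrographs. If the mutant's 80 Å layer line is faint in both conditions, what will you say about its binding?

Look in real space before you answer. Align intact segments, sum equal numbers from similarly imaged mutant, wild-type and bare microtubules, and compare the density outside the wall. A strong line needs heads that are both present and orderly. N255K has a faint line, yet its sums look much like wild type, probably because its heads are disordered. Mind you, that's one mutant, judged by eye. So check, in each nucleotide, that the motor pellets only when microtubules are present. If it does, and the sums match wild type, call it well bound.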